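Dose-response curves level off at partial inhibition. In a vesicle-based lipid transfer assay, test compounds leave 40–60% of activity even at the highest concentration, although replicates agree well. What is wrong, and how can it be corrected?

Most likely, part of the signal is protein-independent, especially if unrelated compounds level off at the same value. Run protein-free vesicles alongside a saturating reference inhibitor or an inactive mutant, then consider these causes in order.

- If protein-free wells match the plateau, the remainder is spontaneous transfer, fusion or bleaching. Subtract that rate, and reduce it with fresh vesicles, less illumination or a less soluble probe.
- If plateaus vary between compounds, suspect limited solubility. Check top doses for scattering, or spin them in buffer and retest the supernatant. Dilute serially in DMSO, add directly to vesicles in nonbinding plates, and hold DMSO at 1% or less.
- If you use endpoints, controls may finish while inhibited reactions catch up. Use initial rates, lowering protein until the early slope is measurable. If traces start flat and then accelerate, that slope overstates inhibition, so try incubating compound with vesicles for two minutes before adding protein.
- If compound changes the signal without protein, it is fluorescing, quenching or disturbing membranes. Use matched blanks at each dose, or another readout.
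- If these controls are clean, inhibition may be truly partial, with bound protein still transferring slowly. With Aster domains, even excess steroid can inhibit incompletely in either addition order, probably because it moves into the membranes and frees the protein. Confirm saturation in a direct binding assay without membranes.

For the next run, define 100% activity with solvent and 0% without protein. If the plateau survives, leave the bottom of the fit free and report both the relative IC50 and maximal inhibition, since forcing it to zero distorts potency.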